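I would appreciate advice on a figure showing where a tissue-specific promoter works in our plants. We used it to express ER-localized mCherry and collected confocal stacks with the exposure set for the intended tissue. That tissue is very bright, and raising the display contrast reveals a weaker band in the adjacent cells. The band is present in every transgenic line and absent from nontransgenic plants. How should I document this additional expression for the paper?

Reimage the weak band before calling it expression, using high magnification, thin sections through its nuclei, and exposure optimized for those cells. Your construct may produce some untargeted mCherry that spreads between cells through plasmodesmata, which would happen reproducibly in every line. Compare the band with the bright tissue. Label cells as expressing only where you see an ER network surrounding a dark nucleus, allowing for inheritance through division. Where fluorescence simply fills the nucleus and cytoplasm, report probable movement from the source, while acknowledging that low expression is still possible.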